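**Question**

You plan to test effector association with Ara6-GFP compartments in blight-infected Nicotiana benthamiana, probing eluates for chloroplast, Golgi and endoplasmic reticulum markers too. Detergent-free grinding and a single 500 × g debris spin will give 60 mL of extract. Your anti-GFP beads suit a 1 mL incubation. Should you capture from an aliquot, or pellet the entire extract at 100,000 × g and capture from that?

**Model answer**

Contaminating organelles are the obvious concern with pelleting, but the marker blots already test for them.

Keeping one fraction can also distort a result, if part of the target separates into another that is discarded. Purifying proteoglycans by their charged sugars, for instance, loses fragments without sugars. In these leaves, such a loss occurs when a 30,000 × g clearing spin removes most of the capturable effector, probably in larger compartments, leaving little for the faster pellet.

This plan has no such intermediate spin. Endosomes remain suspended at 500 × g, so large and small compartments will sediment together at 100,000 × g. An aliquot would use just a sixtieth of the material, when loaded vesicles are already rare. Pellet the entire extract, resuspend gently in 1 mL without detergent, and capture as usual.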